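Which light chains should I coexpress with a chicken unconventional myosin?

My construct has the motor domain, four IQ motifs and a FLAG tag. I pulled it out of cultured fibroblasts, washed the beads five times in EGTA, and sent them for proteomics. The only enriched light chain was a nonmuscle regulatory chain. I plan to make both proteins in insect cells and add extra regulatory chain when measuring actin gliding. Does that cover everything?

You have probably found the tightest binder, but the other motifs may have different partners. Five washes can remove all detectable calmodulin even when the active motor, in the same EGTA, carries mostly calmodulin. Extra regulatory chain can then slow movement, probably by competing for those sites. This lesson rests largely on one myosin, so check yours.

First, run matched pulldowns in 1 mM calcium and 1 mM EGTA, each against a construct without IQ motifs. Keep hits from both, and test calmodulin whether or not it appears.

Second, put calmodulin into the insect cell coexpression along with the regulatory chain, and add it free to the purification buffers.

Third, and most importantly, titrate the two chains into gliding assays singly and in combination. Cover roughly 0–10 µM calmodulin and fit v = v0 + (vmax − v0)C/(EC50 + C). Here v0 is speed without additions, vmax is limiting speed, C is added concentration, and EC50 is the concentration at half-maximal rescue. An increase suggests unfilled motifs. If regulatory chain cuts into that increase, rely on coexpression for it and saturate the assay with calmodulin. Stay in EGTA, because calcium can impair motility even when it improves recovery on beads. Skip supplements if the neck is full and additions do nothing.

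Fourth, fuse individual motifs to a soluble carrier and coexpress them with each chain. Stoichiometric recovery marks a tight site, while failure is inconclusive.

Fifth, remove free chains by cosedimenting with actin, and measure their bound ratio using purified standards of each. Albumin-based heavy-chain estimates can distort the count, so obtain the total by gentle crosslinking in a glycerol gradient, then size exclusion with multiangle light scattering. That mass alone cannot distinguish such similarly sized chains.

Finally, check that deleting the IQ motifs abolishes the chain's recruitment in fibroblasts. Full speed does not prove native composition.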